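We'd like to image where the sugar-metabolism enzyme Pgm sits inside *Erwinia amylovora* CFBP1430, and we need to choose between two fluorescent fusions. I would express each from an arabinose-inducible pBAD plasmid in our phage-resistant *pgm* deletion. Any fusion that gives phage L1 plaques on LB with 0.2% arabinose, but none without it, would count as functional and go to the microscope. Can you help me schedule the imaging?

Change the functional test before booking the microscope. On LB, 0.2% arabinose makes this mutant sensitive to L1 without any Pgm, for reasons still unexplained, so you could end up imaging an inactive fusion.

Plate the mutant carrying empty pBAD beside both fusions, with and without the same arabinose, and count plaques from L1 dilutions. Accept a fusion if its induced titer exceeds the induced empty vector's. A tie says nothing about activity, so in that case first try the native promoter or a non-sugar inducer. Image only a fusion that outperforms its empty vector.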